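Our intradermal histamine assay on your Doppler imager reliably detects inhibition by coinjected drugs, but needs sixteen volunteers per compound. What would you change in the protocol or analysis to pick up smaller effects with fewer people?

My best bet is more replication within each person. Give vehicle and each drug dose in duplicate or triplicate, randomised and blinded across matched positions on both forearms, far enough apart that flares cannot merge. Use one injector and a fixed volume.

Check that your histamine dose gives only about 50 to 70% of the maximal flare, since a saturated response hides modest inhibition. So can a drug's own flare, even without itch or wheal. This may not apply to your compounds, so check each against vehicle without histamine.

Scan repeatedly for 15 to 20 minutes and integrate flare area above a fixed threshold over time, excluding the needle trauma. Fit all doses in one mixed model, with volunteer as a random effect and forearm position as a covariate.

Try this on your existing data first. If site-to-site noise dominates, duplicates could approach halving your numbers. If people differ mainly in drug response, replication will save fewer.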